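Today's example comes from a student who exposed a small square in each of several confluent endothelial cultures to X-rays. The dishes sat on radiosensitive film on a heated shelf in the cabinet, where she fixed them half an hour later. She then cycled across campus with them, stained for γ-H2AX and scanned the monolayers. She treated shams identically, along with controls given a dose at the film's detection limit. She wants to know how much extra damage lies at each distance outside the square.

Should the bicycle ride worry us? Recall when transport matters. Living cells appear to pass a damage signal outward, renewing it as it goes, with help from messengers that collect in the still liquid above them. Carry a dish during that period and you probably dilute those messengers, which can lower damage even millimetres away. The evidence is limited, but it would justify comparing carried and stationary dishes.

Now look at the order of events. Her cultures stayed on the warm shelf until they were fixed. By the time she reached her bicycle, signalling had ended and the γ-H2AX pattern was preserved. The ride had no relay to interrupt, so the ordinary analysis is right.

First, she aligns each scan with its film and draws the edge of the square where intensity falls to two thirds of the maximum. She checks that her detection-limit controls look like the shams, because otherwise stray radiation too faint for the film could pass for a bystander response.

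Second, she sets one threshold for calling a nucleus positive. She examines some areas at high magnification to confirm that those calls agree with foci measurements.

Third, she groups nuclei by distance from the edge. For each group she divides positive nuclei by total nuclei, multiplies by 100 and takes away the corresponding sham percentage.

Finally, she plots that excess against distance, showing the variation among independent cultures. She may also scale the curve to its border value to display its shape, provided that the absolute percentages appear too.

She can report this as the undisturbed response at half an hour, with no transport adjustment or extra handling control. Finding the peak or the dose dependence would take further times and doses, but the dishes she has will answer the question she asked.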